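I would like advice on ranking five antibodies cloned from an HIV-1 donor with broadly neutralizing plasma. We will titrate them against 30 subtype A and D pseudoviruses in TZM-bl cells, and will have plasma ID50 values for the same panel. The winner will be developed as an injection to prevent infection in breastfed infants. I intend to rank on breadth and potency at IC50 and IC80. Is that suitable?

Yes, those are the right measures. They mislead when the aim is to identify the antibody behind a donor's plasma breadth, because an antibody can follow the plasma's pattern while plateauing below 50% inhibition. Scoring at 20% inhibition keeps such a candidate in view.

Your antibody has to prevent infection. A plateau below 50% leaves most infection unblocked, so that virus should count against it, however closely the antibody resembles the plasma.

Run all five in replicate over the same concentration range, with virus-only wells, cell-only wells and an irrelevant antibody. Read off the concentrations giving 50% and 80% inhibition. Where a curve is still rising at the top dose, extend the range, and where it levels off short of an endpoint, record that endpoint as not reached.

For each antibody, report the fraction of viruses reaching each endpoint at a common concentration limit, along with geometric mean potency on the sensitive viruses and maximum inhibition. Advance the one with the widest and most potent coverage at IC50 and IC80.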